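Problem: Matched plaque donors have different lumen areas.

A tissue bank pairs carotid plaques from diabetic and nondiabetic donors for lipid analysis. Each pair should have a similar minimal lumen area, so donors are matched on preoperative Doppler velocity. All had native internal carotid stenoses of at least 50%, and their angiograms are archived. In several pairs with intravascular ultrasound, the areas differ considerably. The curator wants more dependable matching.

Possible cause: The paired lesions differ in length. Beyond approximately 7 mm, extra length goes with extra velocity at a given area, so velocity matching can pair a long, wider stenosis with a short, tighter one.

Check: Measure each narrowing from end to end on the diastolic angiogram showing its greatest extent. See whether the longer member of each mismatched pair has the larger lumen. This matters because not every laboratory finds the effect.

Remedy: Match on estimated area. With length L in mm and the highest velocities in m/s, compute both 0.31 × L/(peak-systolic velocity − 2.02) and 0.12 × L/(end-diastolic velocity − 0.63) to obtain mm². Review conflicting results. Where reference areas allow, refit velocity against length divided by area, and confirm an improvement over velocity matching in donors left out of the fit.

Limits: Matches remain approximate. Flag lesions below 7 mm. Do not use velocities near or below the subtracted values, or areas above the normal distal lumen. The approach is unestablished with heavy calcification, near-occlusion or contralateral stenosis of at least 50%.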